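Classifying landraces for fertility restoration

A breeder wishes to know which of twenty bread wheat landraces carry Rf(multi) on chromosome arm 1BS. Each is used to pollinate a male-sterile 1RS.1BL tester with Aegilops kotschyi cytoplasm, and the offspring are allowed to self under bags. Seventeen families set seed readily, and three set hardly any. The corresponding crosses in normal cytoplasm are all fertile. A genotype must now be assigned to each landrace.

The usual practice is to assign weak or nonrestoring alleles to the parents of barren families, and it can seriously undercount restorers. A 1BS arm that appears inactive in the F1 may restore normally in the first backcross (BC1), with no change in dose. Fertility in normal cytoplasm shows only that the failure involves the alien cytoplasm. It does not identify the nuclear locus responsible.

The genotype is therefore assigned after backcrossing. Use each barren F1 as the seed parent and the 1RS.1BL maintainer as the male. By banding or markers, identify the half of the progeny that are 1B + 1RS.1BL. Bag their heads and record seeds per spikelet on each plant, with the sterile tester, normal-cytoplasm controls and a known single-dose restorer grown alongside. The last is the proper standard, because one copy gives about two seeds per spikelet, or two thirds of full set.

Recovery to that level is the most probable outcome and indicates a functional allele. Continued sterility requires confirmation through additional backcrosses and another tester. The effect is unexplained and thinly documented, so each landrace needs its own test.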